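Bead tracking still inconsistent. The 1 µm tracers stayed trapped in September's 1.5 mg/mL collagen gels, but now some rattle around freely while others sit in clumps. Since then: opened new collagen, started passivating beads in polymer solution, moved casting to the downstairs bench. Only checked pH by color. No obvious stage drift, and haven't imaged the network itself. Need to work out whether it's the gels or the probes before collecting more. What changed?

My best bet is the bead passivation, since it could explain both symptoms. Pores in 1.5 mg/mL collagen can be several microns across, so September's 1 µm beads may have been held by sticking to fibers. Coated beads would be free to rattle, while incomplete coating or leftover polymer could cause clumps.

I'd check in this order:

1. Look at coated and uncoated beads in casting buffer without collagen. Clumps only in the coated sample implicate the preparation. Wash three times to remove free polymer, sonicate briefly in a bath, and confirm single beads before use. If clumps persist, recoat by adding dilute beads to excess polymer, which limits bridging.
2. Split one neutralized collagen mix between coated and uncoated beads. If the uncoated beads behave as in September, it's the probes. If both misbehave, suspect the gel. Run the same pair in the old collagen, if any remains, to test the lot.
3. Image those gels by confocal reflectance, which needs no label. Free beads in an even mesh indicate undersized probes, whereas bundles and large voids indicate a casting problem.
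4. If the mesh is uneven, check temperature and pH. A cooler bench slows gelation and coarsens the network, while a warm one can start assembly during mixing. Mix on ice, measure a spare aliquot with a microelectrode or narrow-range strip, aiming for pH 7.2 to 7.4, and transfer to 37 °C after a fixed interval. Check the new bottle's concentration too, since the old recipe may no longer give 1.5 mg/mL.

For network mechanics, use beads that attach to the fibers, such as carboxylated ones, or passivated beads clearly larger than the measured pores. For pore structure or transport, keep the coating, because the rattling is then useful signal. Either way, hold off collecting until the beads are dispersed, and don't pool coated-bead data with September's, as they may measure different things.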